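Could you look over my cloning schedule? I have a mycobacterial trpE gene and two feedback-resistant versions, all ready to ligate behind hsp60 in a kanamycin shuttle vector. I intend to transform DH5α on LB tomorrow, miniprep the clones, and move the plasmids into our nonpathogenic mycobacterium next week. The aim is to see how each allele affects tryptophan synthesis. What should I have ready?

Have electrocompetent mycobacteria ready, because your variant ligations should go straight into them. The hsp60 promoter also works in DH5α, where feedback-resistant trpE may yield no correct clones even though the wild type does. Toxicity is likely but unproven, and neither LB nor omitting the partner subunit guarantees protection.

Dephosphorylate the vector, ligate, desalt into water, electroporate, and plate the entire recovery on kanamycin. Screen the mycobacterial colonies by junction PCR, then sequence amplicons covering the promoter and whole insert. Only the wild type should follow your original schedule.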